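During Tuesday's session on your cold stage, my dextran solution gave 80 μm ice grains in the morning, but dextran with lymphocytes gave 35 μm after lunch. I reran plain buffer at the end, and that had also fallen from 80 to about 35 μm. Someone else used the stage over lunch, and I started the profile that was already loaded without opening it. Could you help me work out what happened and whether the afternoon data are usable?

Most likely the profile was changed over lunch to a colder or shorter anneal. Plain buffer fell just as far, so there is no evidence of a lymphocyte effect.

1. Compare Tuesday's morning and afternoon temperature logs, or ask the lunchtime user what they loaded.
2. Run fresh buffer on your original profile. A return to 80 μm supports this explanation.
3. If the profiles match, check the objective and image calibration, then the actual sample temperature with a thermocouple.

Don't pool the afternoon and morning data. If the log shows consistent, sensible annealing, you can compare the afternoon samples with their own buffer, although limited growth could hide inhibition. Repeat buffer, dextran, cells and dextran plus cells together, using your own named profile, with buffer first and last.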